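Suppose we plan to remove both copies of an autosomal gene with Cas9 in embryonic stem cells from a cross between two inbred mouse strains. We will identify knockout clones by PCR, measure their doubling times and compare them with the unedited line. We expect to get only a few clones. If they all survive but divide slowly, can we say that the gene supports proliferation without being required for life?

Start with what a clone is: a descendant of a cell that came through both editing and recovery. It differs from its parent by the deletion plus whatever else changed, and PCR reports only the deletion. At *KSR1* in SC5314-derived *Candida albicans*, every recovered null can have loss of heterozygosity (LOH) over most of the chromosome. Survival might require it, or construction might generate it. Either process could affect every clone, so agreement is no protection. That is a reason to check these heterozygous mouse cells too.

To derive the check, consider a site with r copies of the reference allele and a copies of the alternate. Assume that the clone is pure and that sequencing samples each copy equally. Then:

f = alternate reads / total reads ≈ a / (r + a).

A heterozygous parent has r = a = 1, giving 0.5. Losing either allele gives 0 or 1, whether one or two copies remain. To tell those cases apart, assume that depth is proportional to copy number and that most of the genome is diploid. Median depth then represents two copies, so:

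copy number = 2 × mean window depth / median nuclear depth.

The procedure follows from these relations.

1. Genotype a few parental heterozygous sites near the gene and along its chromosome in the parent, all knockouts and unscreened controls edited the same way. LOH in controls is a reason to try another method or screen more clones.
2. Sequence each candidate and its immediate parent.
3. Plot f at parental heterozygous sites, looking for runs at 0 or 1, including short ones flanking the gene.
4. Calculate copy number in 500-base windows. Within a run, two indicates copy-neutral LOH, and one indicates physical loss.

A knockout with extensive LOH demonstrates survival only in that altered background. We will therefore judge dispensability and doubling time from clones that retain parental heterozygosity and have no other suspect changes.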